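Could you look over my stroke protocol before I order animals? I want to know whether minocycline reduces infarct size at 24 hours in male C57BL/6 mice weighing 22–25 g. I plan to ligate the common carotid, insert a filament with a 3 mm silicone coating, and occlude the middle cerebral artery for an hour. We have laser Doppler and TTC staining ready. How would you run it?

Infarct volumes from carotid-ligated C57BL/6 mice often mix two different strokes. About half the animals feed their posterior cerebral artery from the carotid, so ligation can add hippocampal and thalamic damage, roughly doubling the lesion. That could hide or mimic a drug effect.

Make three changes together.

1. Enter through the external carotid stump, controlling bleeding with suture tension. Leave the common and internal carotids open throughout.
2. Put a releasable tie on the pterygopalatine artery before insertion, or collateral flow will keep your infarcts variable. Release it after withdrawing the filament at 60 minutes.
3. Order 0.23 mm filaments with a 1.5 mm coating. Longer coatings can obstruct the posterior artery even with the carotid open.

Look for a Doppler drop above 80%, and otherwise recheck the filament and tie. Report 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.

Not every lab finds the same benefit, so run a pilot and inspect posterior slices for damage your Doppler would miss. Use that pilot's spread to choose group sizes.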